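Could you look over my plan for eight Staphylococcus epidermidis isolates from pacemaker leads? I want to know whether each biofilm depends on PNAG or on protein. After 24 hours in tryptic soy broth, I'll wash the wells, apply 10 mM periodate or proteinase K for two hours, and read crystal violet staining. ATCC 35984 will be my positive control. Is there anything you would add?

Add dispersin B, an enzyme that cuts PNAG. Periodate can leave PNAG-dependent biofilms attached even when your control works, making a mixed matrix look protein-only.

Use 200 µl per washed well at 20 µg/ml in Tris for 30 minutes at 30°C. Rinse, stain and compare with strongly staining buffer-only wells. A drop exceeding replicate scatter establishes PNAG dependence. If proteinase K also removes material, call it mixed.

Because periodate's performance differs between labs, run it alongside, and rely on it later only for isolates that both it and dispersin B detach.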